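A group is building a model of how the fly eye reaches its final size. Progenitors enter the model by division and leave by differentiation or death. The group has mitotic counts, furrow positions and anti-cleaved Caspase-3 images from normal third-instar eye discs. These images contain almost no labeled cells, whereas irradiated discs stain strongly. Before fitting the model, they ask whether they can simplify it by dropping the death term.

A labeled cell appears in an image only if it is dying at fixation and the antibody detects it. Sparse labeling can therefore reflect either little death or poor detection. Irradiated discs establish detection of induced death, leaving sensitivity to normal death unknown. Additional discs cannot separate these explanations, so the images do not yet justify dropping the term.

It follows that the marker must be varied. Stain sibling discs separately for Caspase-3 and cleaved Dcp-1 (Asp216, initially 1:200), since both antibodies are rabbit. Dcp-1 can expose otherwise missed progenitor death just ahead of the furrow. Support is limited and inconsistent across laboratories, so test this in your own animals.

Because unrelated tissue dilutes a local signal, locate the furrow with phalloidin and measure only the anterior eye field on maximum projections, holding acquisition and threshold constant:

Index = Dcp-1-positive anterior pixels / all anterior pixels.

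Signal that nearly vanishes on combined *reaper*, *hid* and *grim* knockdown argues for retaining death, although an area fraction supplies no hourly rate. If neither marker labels much, zero death remains an assumption, so check whether nonzero values change the predictions.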